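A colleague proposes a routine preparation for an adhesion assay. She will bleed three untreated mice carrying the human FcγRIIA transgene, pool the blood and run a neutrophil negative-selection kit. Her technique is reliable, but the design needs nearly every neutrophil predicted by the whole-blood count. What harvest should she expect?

She could fall short. On limited evidence, untreated donors of this strain can give a third to half the yield of platelet-depleted ones, for reasons still unsettled. She should measure Ly6G-positive cell recovery and CD41-positive aggregates first. If aggregates abound and cells remain scarce, she should try depletion, starting around 2 µg/g of anti-GPIbα intravenously several hours before collection. That requires confirming over 90% platelet loss and monitoring for bleeding, shock or thrombosis. She should retain it if yield exceeds that of isotype-treated donors without changing activation or adhesion.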